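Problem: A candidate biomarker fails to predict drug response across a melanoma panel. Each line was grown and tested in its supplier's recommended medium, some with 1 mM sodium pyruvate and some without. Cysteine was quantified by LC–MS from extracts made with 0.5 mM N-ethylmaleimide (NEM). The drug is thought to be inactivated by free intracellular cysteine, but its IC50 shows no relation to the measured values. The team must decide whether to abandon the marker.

Only some of these media contain pyruvate, which makes the cysteine ranking unreliable. Pyruvate ties up cysteine reversibly, and NEM recovers it during extraction. A line with little free cysteine can thus score as highly as one with plenty, blurring a real correlation.

Before deciding, grow each line with and without pyruvate in one base medium and repeat the drug assay. Harvest untreated sister wells into 80% methanol, omitting NEM. Quantify the surrogates 1DC and 3GC, which accumulate when cysteine reacts irreversibly with triose phosphates in the intact cell. Resolve them by HILIC, verify them against labelled standards, and correct for standard area and cell volume. Check unspiked extracts for a rise in the pyruvate adduct, 2MTDC.

Then ask whether conjugates and IC50 fall together within each line. Comparisons between lines are weaker, because glycolysis and export also set conjugate levels, so measure triose phosphates and spent medium throughout. Support for these surrogates comes from few settings. Establish that they increase with medium cystine and decrease with erastin before judging the marker.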